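Dear colleague,

A plant breeder would naturally assume that the least stunted plants harbour the least fungus. With Verticillium in Arabidopsis, the reverse can hold. The probable link is pace of development, since slow families tend to lose more height while being less colonised.

A radiologist might equally trust a high dopamine transporter score. Yet fitting a small head to a standard template over-expands the measured structure, so a fixed quota of bright voxels samples just its peak. In each case, an unnoticed characteristic can flatter the subject. That brings me to your proposal.

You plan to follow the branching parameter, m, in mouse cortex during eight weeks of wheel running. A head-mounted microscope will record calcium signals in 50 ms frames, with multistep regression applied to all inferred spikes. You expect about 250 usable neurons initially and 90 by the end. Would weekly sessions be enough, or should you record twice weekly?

Your early sessions may be flattered by cell count, as those subjects are by rapid development or a small head. I suspect that losing cells will lower m, and that you would attribute the decline to exercise. Extra sessions would merely trace it more precisely.

Multistep regression underestimates m when spikes from fixed neurons are merged into slow frames, severely below about 100 in one model. Your cortex may differ, and there is no scaling formula such as the radiologist can use.

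Before scheduling, refit random subsets from pilot recordings and plot m against count. If it rises, choose one count on the plateau, provisionally 125 or more. Schedule only weeks in which you can reach it, improving yield if necessary, and compare every session using averaged draws at that count.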